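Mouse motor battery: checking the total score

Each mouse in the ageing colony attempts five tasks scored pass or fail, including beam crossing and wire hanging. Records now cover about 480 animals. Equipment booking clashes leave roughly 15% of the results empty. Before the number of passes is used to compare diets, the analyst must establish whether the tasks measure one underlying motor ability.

Fit a Rasch model to the recorded results alone, and never enter a mouse's likeliest outcome in an empty cell.

1. Use marginal maximum likelihood, with scalability H calculated pairwise. Neither needs full rows. Rounded predictions are unnaturally orderly, so Q1 often rejects a valid battery even after refitting.
2. Avoid rounded mouse averages too. They can pass Q1 while inflating variance, H and reliability.
3. If software demands filled cells, compute p = 1/(1 + exp(δ − θ)) from task difficulty δ and ability θ. Enter a pass when a uniform random number between 0 and 1 falls below p, which preserves natural scatter. Fill only mice with three or more results, and keep other rows unchanged.
4. Quote difficulties from step 1, because even draws distort their spread.
5. Repeat Q1 on fully tested mice, since step 1 can reject slightly too readily.
6. Before retiring a task, simulate colonies from the fit, delete results randomly and preferentially in weak mice, and compare analyses before and after deletion. Error rates are poorly established across designs.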